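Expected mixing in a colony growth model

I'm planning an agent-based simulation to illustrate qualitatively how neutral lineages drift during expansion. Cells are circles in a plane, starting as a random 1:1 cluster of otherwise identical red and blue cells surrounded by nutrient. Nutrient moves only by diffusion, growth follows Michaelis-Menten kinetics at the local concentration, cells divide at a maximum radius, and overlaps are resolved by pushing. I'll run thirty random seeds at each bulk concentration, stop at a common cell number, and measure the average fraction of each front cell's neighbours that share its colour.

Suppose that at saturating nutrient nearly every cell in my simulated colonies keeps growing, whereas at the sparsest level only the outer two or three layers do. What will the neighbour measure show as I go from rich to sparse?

Let's start with the random cluster, where about half of each cell's neighbours share its colour. Daughters are born side by side, so we rise above 0.5 even in rich medium. There, though, nearly every lineage keeps dividing, and growth from within keeps rearranging cells and carrying many lineages outward. With only two or three active layers, a lineage that slips behind the front stops growing for good. Fewer cells found each new layer, drift strengthens, and the survivors widen into sectors.

Could the plane itself create that pattern? It does stop lineages crossing over one another, which affects the absolute values. But we have the same constraint at every concentration, and it would have to push even the rich colonies close to complete segregation to hide the trend. That is unlikely with growth throughout. We might also wonder about sparse colonies taking longer, but stopping at a common cell number gives us the same total number of divisions.

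So we expect the same-colour fraction to rise from rich to sparse. It should sit above 0.5 in finely patched rich colonies and move towards 1 in sparse ones, where unlike neighbours meet mainly at the boundaries between broad sectors. Neither colour is favoured across seeds.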